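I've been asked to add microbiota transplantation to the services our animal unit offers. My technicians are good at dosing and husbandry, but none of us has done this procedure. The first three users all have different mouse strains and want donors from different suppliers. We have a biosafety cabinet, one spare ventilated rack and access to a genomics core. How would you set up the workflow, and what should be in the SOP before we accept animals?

I'd offer one standard protocol and pilot each donor and recipient pairing. Gavage can succeed in one direction between colonies yet fail in the other despite antibiotics, and co-housing may not fix that. Get ethical and biosafety approval, and screen each supplier's donors against your exclusion list.

A reasonable starting SOP would cover:

- Conditioning: Give ampicillin and neomycin at 1 g/L and vancomycin at 0.5 g/L in drinking water for 7 to 14 days, then plain water for 48 hours. Weigh daily, since strains differ in acceptance.
- Preparation: Suspend fresh pellets at 100 mg/mL in reduced PBS, strain at 70 µm and use promptly, or bank at minus 80°C in 15% glycerol.
- Dosing: Gavage 150 to 200 µL, within 10 mL/kg, on three consecutive days, moving mice into clean cages. Allow at least a week. For females, co-housing each with a female donor can cut this to about a day, but verify for your strains.
- Containment: Handle one donor group at a time in the cabinet, changing gloves and using sporicide between groups.
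- Controls: Include vehicle recipients and at least three cages per group, since cagemates share microbes.
- Verification: Sequence the inoculum and faeces at baseline and weeks one and four. Use 16S qPCR only to confirm depletion, since load rebounds without engraftment.
- Records: Define humane endpoints, batch traceability and engraftment criteria.

Stagger the three projects to limit cross-contamination, and bank enough inoculum for each whole study. PEG bowel cleansing is an alternative when antibiotics would confound the phenotype, while studies needing germ-free recipients are best outsourced.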